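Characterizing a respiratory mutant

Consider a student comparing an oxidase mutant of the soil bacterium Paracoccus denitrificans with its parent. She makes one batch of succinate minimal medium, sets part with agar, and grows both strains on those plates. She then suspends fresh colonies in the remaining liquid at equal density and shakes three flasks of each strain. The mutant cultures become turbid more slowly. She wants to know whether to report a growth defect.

She should report one and quantify it in the ordinary way. For each flask, plot the natural logarithm of blank-corrected OD600 against time and fit the straight portion. The slope is the specific growth rate, μ, and the doubling time is ln(2)/μ. Compare the strains using the mean and spread across independent cultures, and confirm with viable counts that turbidity tracks cell number.

Poor growth in broth can mislead when the inoculum comes from a nutritionally different plate. Bordetella bronchiseptica with only the Cta1 oxidase, for example, fails on transfer from blood-based Bordet-Gengou agar to defined Stainer-Scholte broth, yet grows well after passage on Stainer-Scholte agar. Whether other species behave this way has to be tested.

The student's colonies, however, formed on the very medium that fills her flasks. They faced no change of nutrients on entering liquid, and another passage would merely repeat what she has done. She can describe slower growth in succinate medium under her aeration conditions, then use routine complementation to link it to the mutation.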